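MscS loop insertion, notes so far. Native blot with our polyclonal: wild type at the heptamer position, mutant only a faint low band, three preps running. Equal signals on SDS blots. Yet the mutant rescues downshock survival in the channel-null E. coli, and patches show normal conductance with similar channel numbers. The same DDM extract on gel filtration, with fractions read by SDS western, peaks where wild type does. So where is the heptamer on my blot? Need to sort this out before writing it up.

My best bet is that the heptamer is there and your antibody misses it. Rescue, patching and gel filtration all say it assembles and survives DDM, and one faint band leaves most of the protein unaccounted for.

The possibilities, in rough order of likelihood:

- The heptamer is poorly detected. Even a polyclonal can see only a smaller species, perhaps because the insertion disrupts dominant epitopes and neighbouring subunits hide others. Soaking the gel in 1% SDS for 15 minutes before transfer may expose it. If the insertion is a tag, probe a duplicate blot for that, though both antibodies can fail.
- Coomassie or lipid loss separates the subunits during the run, and they smear or pass through the membrane. I'd use light blue cathode buffer (0.002% G-250) with less sample dye, run at 4 °C and blot onto 0.2 µm PVDF.
- The mutant aggregates in the well, which would call for less salt and fresh DDM.

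Next I'd run wild-type and mutant native lanes, wells included, into a second SDS dimension and blot them, since the antibody sees both proteins equally once denatured. Only a low spot or trail means dissociation, a spot at the heptamer position means failed detection or transfer, and signal at the origin means aggregation.

If that's ambiguous, crosslink membranes with 0.1 to 1 mM DSS for 30 minutes and compare ladders. You can already write that the mutant forms functional channels and elutes like wild type, leaving reduced stability out until you've tested it.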